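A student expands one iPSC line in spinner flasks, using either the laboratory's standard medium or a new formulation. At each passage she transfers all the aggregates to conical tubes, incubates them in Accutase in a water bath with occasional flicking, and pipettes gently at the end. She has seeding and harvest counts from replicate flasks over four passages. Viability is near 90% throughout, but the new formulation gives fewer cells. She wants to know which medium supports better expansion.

**Question 1. When can a low count with high viability conceal a failed harvest, and does that apply here?**

It can happen when aggregates grown in a different medium are dissociated by fast stirring in a small volume of enzyme. Cells lyse, probably through shear, and disappear from both the count and the viability reading. Her aggregates are digested in unstirred tubes, so that harsh step is absent.

**Question 2. Does she need a separate pre-harvest sample to interpret her counts?**

No. The reference for checking a stirred harvest is a sample gently dissociated in a tube. Her whole culture already receives that treatment, so the sample would repeat the same measurement. She can use the counts she has.

**Question 3. How should she compare the media?**

For every flask and passage, she should divide viable cells harvested by viable cells seeded. Multiplying successive values gives cumulative expansion, whose logarithm she plots against time. She then compares slopes, treating independent flask series as replicates. A consistently shallower slope means that the new formulation supports less expansion of this line under her feeding schedule.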